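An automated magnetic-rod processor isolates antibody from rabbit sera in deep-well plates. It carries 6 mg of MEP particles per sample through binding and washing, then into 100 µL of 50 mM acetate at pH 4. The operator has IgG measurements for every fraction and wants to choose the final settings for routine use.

Fill the elution wells with 300 µL of 0.5 M total acetate, pH 4, and mix for ten minutes with the particles fully dispersed.

**1. Why change the strength instead of the pH?**

Each well is a concentrated batch elution. A dilute eluent that suits columns can leave over four fifths of the antibody bound here, and further acidification may not help. The stronger buffer should free about three quarters, though it also brings off more unwanted protein.

**2. Why triple the volume?**

Doing so lowers the particle concentration, c, from 60 to 20 mg/mL. The fraction released is approximately 1/(1 + Kc), with K near 0.017 mL/mg in this buffer. Keeping 100 µL would therefore forfeit about half the bound antibody.

**3. What needs checking before the program is saved?**

Experience varies among laboratories, so run wells spanning 0.05–1 M acetate at the real loading. Divide eluted IgG by bound IgG (feed minus unbound minus washes), inspect albumin by SDS-PAGE, and select the lowest strength that meets the yield target.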